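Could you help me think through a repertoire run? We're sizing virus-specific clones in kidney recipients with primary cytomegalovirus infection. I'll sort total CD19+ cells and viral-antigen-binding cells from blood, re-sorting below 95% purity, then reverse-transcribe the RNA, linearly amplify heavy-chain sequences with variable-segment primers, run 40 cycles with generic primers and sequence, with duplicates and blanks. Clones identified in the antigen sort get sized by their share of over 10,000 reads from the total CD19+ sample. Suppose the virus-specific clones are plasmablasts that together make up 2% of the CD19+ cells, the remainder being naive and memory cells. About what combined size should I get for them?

The detail that matters is that you start from RNA, so read share measures each clone's share of heavy-chain transcripts. A plasmablast carries far more immunoglobulin mRNA than a naive or memory cell, roughly tens to hundreds of times as much.

That is enough to dominate your result. Taking 100-fold as a rough figure, 2 plasmablasts contribute 200 units of template against 98 from the other 98 cells, or about 67% of reads. A 30-fold excess gives about 38%, and a 300-fold excess about 86%. So expect something like 40–85% of reads, far above the true 2% of cells.

Sort purity, duplicates and deeper sequencing won't correct this, because the excess is already in the starting material. Molecular barcodes won't either, since they count transcripts.

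To size clones by cell number, sequence the total CD19+ sample from genomic DNA, where each cell contributes one productive heavy-chain rearrangement, or use single-cell sequencing. If you keep the present protocol, report the figure as a share of heavy-chain transcripts and measure plasmablast frequency by flow cytometry.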